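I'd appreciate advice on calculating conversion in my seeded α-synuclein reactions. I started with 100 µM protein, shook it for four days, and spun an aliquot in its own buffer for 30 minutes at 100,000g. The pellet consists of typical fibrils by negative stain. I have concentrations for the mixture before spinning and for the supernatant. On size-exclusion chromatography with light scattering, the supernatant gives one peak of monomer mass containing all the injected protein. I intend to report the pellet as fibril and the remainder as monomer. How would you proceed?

I would proceed just as you intend. Calling a supernatant monomer goes wrong when oligomers survive the spin, as even some that sink into 50% sucrose can do. When the soluble material is uncharacterized, it therefore needs a sucrose gradient after pelleting to divide it into monomer and oligomer.

Your chromatography has already settled that question. The only peak has the mass of a monomer, and it accounts for the whole injection, so no appreciable population was lost on the column. A simple pelleting calculation is appropriate.

1. Make sure both concentrations come from the same assay, with the unspun aliquot well mixed and its fibrils fully dissolved for measurement.
2. Correct for dilution, then divide the supernatant value by the total to obtain s.
3. Report 100 × (1 − s) percent fibril and 100 × s percent monomer.
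4. To express new conversion, subtract the added seed from both the fibril amount and the total before dividing.

State that oligomers were undetected, bearing in mind that fragile ones could dissociate during analysis.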